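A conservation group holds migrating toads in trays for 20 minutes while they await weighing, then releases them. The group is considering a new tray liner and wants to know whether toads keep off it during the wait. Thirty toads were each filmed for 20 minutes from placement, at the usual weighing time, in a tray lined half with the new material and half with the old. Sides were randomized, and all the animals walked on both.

The natural analysis compares each toad's share of time on the new liner with 50%. Whether that works follows from how the share accumulates.

Let p(t) be the probability of being on the new liner at time t. Expected occupancy in a recording of length T is the average of p(t) from 0 to T. More frames or animals sharpen that average but reveal nothing beyond T. Trouble arises when a brief recording stands in for a whole day, because later resting choices can pull occupancy far below an early 50%.

Here the toads leave after 20 minutes, and the films last 20 minutes. The average being measured is exactly the one wanted, so the usual analysis is right.

Discard time in a narrow strip along the join. For each toad, compute 100 × new-liner time / (new-liner time + old-liner time). With equal areas and randomized sides, indifference predicts values centered on 50%, so test the 30 values against that with a Wilcoxon signed-rank test. Report the estimate and confidence interval as describing the wait before weighing.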